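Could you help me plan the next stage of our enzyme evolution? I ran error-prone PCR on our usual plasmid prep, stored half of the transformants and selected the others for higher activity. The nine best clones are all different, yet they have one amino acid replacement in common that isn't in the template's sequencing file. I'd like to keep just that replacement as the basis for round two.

Before committing, revive the stored transformants, selecting only for the vector, and sequence four at random. Your prep may contain a hidden minority that became dominant during library construction. All nine clones could then share its replacement without benefiting, and the template file would never tell you.

Should the random clones carry it too, assume it is probably inherited background and concentrate on the winners' other changes. Otherwise, sample more before concluding that selection enriched it. Either way, compare individual mutants with a clonally purified, verified parent before choosing what to keep.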